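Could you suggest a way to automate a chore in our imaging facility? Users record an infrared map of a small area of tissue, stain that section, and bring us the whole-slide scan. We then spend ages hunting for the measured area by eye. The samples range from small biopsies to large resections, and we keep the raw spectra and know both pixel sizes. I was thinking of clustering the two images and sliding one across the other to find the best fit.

That will work if you choose the score carefully. The usual choice, mutual information (MI), treats a tissue cluster consistently covering glass as a good fit, so searches drift toward places with plenty of background. Making glass its own cluster leaves that reward intact.

Start by finding the empty pixels on both sides. Threshold integrated absorbance before scattering correction, which disguises them. For scans, subtract the glass color in optical density and flag whatever is nearly white. Match pixel sizes, then try eight k-means clusters for the tissue spectra and ten for the stained tissue.

At each offset, calculate MI with the empty pixels included. Call the fraction flagged in both images b, and the fraction flagged in only one m. Keep the offset with the largest restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Use the same log base everywhere, default to α = 0.25, and skip the final term if b is zero. You are charging a little for tissue against background and prescribing nothing about tissue against tissue.

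Give users an overlay to inspect, and flag matches with large m or positions that shift with α or cluster counts. Serial sections and warped tissue are untested.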